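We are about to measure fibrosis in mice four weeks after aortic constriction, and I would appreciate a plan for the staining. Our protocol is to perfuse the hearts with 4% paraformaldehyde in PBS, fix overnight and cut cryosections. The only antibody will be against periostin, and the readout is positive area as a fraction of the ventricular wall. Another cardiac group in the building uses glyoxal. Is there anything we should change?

Your protocol can stay. Fixative choice becomes a real concern when people stain mouse heart for N-cadherin after a night in glyoxal containing 0.8% acetic acid. With at least one antibody, that additive costs most of the signal-to-noise, which is why plain 3% glyoxal is the starting point for such work.

You are staining only periostin, in paraformaldehyde. There is no acidified glyoxal to remove, and plain glyoxal brings no clear improvement for this marker.

1. Perfuse and fix the constricted and sham hearts on the same schedule.
2. Cryoprotect them in sucrose and cut sections at matching ventricular levels.
3. Stain both groups in one run at your usual antibody dilution, including a slide without primary antibody to show the background.
4. Image at fixed settings and apply one threshold rule, with group identities concealed.
5. Divide periostin-positive area by wall area, excluding the chambers, and average the sections to obtain one value per mouse.

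Proceed with overnight paraformaldehyde for the whole fibrosis study.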